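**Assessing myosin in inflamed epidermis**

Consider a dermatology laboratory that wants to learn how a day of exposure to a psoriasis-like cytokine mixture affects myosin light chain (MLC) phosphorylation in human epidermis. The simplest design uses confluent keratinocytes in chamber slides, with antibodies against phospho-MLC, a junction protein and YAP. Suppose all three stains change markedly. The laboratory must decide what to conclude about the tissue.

The choice of culture determines the direction of the myosin result. Psoriasis-like cytokines increase phospho-MLC in keratinocyte monolayers and reduce it in reconstructed human epidermis at 24 hours. Replacing glass with a soft gel leaves the increase in place. Junction disruption and nuclear YAP accumulation are common to both cultures, so neither is evidence of greater myosin activity.

Phosphorylation is therefore measured in stratified tissue. Keratinocytes are grown on inserts and cultured for 10 days after airlift. They then receive IL-17A, IL-1α, oncostatin M, TNFα and IL-22, at 10 ng/mL each, for 24 hours, while controls remain untreated. Formaldehyde-fixed tissue is cut into 5 μm paraffin sections, subjected to citrate antigen retrieval, and stained for mono- and diphosphorylated MLC. Intensity is quantified per field after background subtraction. The diphosphorylated form traces cell borders in controls and is fainter after treatment.

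The laboratory should use its chamber slides to follow the direction of the junction and YAP changes, and draw its myosin conclusion from the tissue sections.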